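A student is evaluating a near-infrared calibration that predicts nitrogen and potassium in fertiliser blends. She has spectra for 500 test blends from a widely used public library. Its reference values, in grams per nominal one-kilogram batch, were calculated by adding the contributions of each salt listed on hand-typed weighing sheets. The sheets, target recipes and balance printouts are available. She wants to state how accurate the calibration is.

Begin by auditing the library's references against their components, with the predictions out of sight.

**1. How should she do that?**

She should examine quartiles, standard deviations and extremes in each split, compare every salt with its usual dose, and confirm that weights sum to the batch mass. Printouts can settle suspicious entries. She corrects only what such evidence supports, recalculates both nutrients, keeps unusual but real blends, excludes irreparable ones, and logs everything.

**2. Why would hundreds of sound records not swamp one bad one?**

With k of n references too high by E, mean absolute error rises by about kE/n, but the residual standard deviation grows from s to about sqrt(s² + kE²/n). If s is 5 g, one 900 g nitrogen error among 500 blends raises it to roughly 40 g.

**3. What should she report?**

Using d = prediction − reference, she gives mean(|d|) and agreement limits of mean(d) ± 1.96 × SD(d) for both label versions, stating how many records were changed or excluded. Original labels preserve comparability, and corrected labels better show accuracy.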